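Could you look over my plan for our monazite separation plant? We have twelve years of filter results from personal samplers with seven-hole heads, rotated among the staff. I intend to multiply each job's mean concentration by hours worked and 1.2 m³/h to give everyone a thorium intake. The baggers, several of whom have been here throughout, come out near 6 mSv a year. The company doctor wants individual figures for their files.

Check the baggers against urine or lung measurements before filing, because job averages can understate intake severalfold. Measure thorium in repeated 24-hour urines by ICP-MS and subtract the level in unexposed controls. Divide by the excretion that ICRP Type S models predict for 1 Bq/day over each person's service. This gives Bq/day, to compare with air estimates for those years. The result depends on model assumptions, so add lung counts where feasible. Also measure particle size, since your heads can miss half of coarse dust, sample each bagger repeatedly, and use 1.7 m³/h for heavy lifting.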